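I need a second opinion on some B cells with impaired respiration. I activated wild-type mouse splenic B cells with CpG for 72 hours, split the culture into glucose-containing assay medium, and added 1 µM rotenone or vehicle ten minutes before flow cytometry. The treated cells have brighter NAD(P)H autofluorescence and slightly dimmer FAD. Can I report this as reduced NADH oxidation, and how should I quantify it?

Yes, the usual interpretation applies. It becomes unreliable with lasting defects, such as impaired mitochondrial DNA replication, where activated B cells can keep near-resting NAD(P)H and show a higher redox ratio despite respiring less. Those comparisons need resting controls, defined glucose conditions and an oligomycin challenge. Labs disagree about that reversal, so check it directly if you ever move to mutants.

Your cells finished activating together and met rotenone only ten minutes before acquisition. Both tubes therefore started with the same activation-induced NAD(P)H gain, and blocking complex I allowed NADH to accumulate on top of it.

Gate live single B cells identically, keeping temperature and detector settings constant. Confirm that your stains contribute to neither channel. Calculate FAD/(NAD(P)H+FAD) from the medians, pair each treated tube with its vehicle tube, and repeat across mice. Report both intensities along with the lower ratio, as consistent with acutely reduced NADH oxidation. Keep the axis label as NAD(P)H, since the signal includes NADPH.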